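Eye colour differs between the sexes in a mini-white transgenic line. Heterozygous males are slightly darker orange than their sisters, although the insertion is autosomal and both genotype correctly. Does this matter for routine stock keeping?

No, this is normal and does not matter for stock keeping. Males often have darker eyes than females carrying the same mini-white insertion. The white gene normally sits on the X chromosome, and mini-white can retain some of its dosage compensation even on an autosome, so males make a little more pigment from a single copy.

It only becomes a nuisance if you use shade to judge copy number, because a heterozygous male can look much like a homozygous female. Compare flies of the same sex and similar age, raised at the same temperature, since the colour deepens over the first few days of adult life. Newly eclosed females will be your palest carriers, so put a white-eyed fly beside them if you are unsure.

Keep flipping the stock as usual. If the insertion is homozygous viable and fertile, a homozygous stock needs no sorting. Otherwise, keep it over a suitable balancer, such as CyO for the second chromosome or TM3 or TM6B for the third, because an unbalanced insertion can gradually be lost. When making it homozygous, select for loss of the balancer marker, which is more reliable than picking the darkest eyes.

A note on the label that males run darker will save the next person from wondering about it.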